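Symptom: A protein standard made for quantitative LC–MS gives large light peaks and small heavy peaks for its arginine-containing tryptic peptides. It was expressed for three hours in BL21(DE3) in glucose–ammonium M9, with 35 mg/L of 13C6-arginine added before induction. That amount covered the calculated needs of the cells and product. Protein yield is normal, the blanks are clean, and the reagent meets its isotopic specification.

Likely cause: The arginine concentration was too low. These cells can make their own, and feedback inhibition does not ensure strong labeling at a dose that merely covers biomass. The response is sigmoidal, with little incorporation up to roughly 40 mg/L and over 85% at 80–120 mg/L.

Remedy: Repeat with 100–120 mg/L of free arginine, equivalent to 120–144 mg/L of hydrochloride. Supply it at an OD600 of about 0.6, wait 30 minutes, and induce for three hours at 37 °C. To contain the cost, grow less culture at the full concentration. Avoid compromise doses such as 60 mg/L, which lie on the steep slope. Evidence that spermidine or ornithine helps is too preliminary to justify using less label.

Confirmation: Calculate heavy/(heavy + light) from the peak areas of several peptides containing one arginine, and account for any remaining light material when quantifying. The threshold has not held in every lab. If enrichment remains poor, run small cultures from 40 to 160 mg/L, fit a sigmoid, and adopt the lowest plateau dose.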